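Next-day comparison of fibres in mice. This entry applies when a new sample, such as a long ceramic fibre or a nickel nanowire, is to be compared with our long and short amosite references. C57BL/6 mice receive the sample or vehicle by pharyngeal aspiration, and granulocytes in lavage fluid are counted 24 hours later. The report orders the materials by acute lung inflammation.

1. Before dosing, divide every group into lavage and histology animals with identical doses and timing. This matters most, because congested lung may retain cells and make the worst fibre look milder.
2. Report fibre number as well as mass, since equal masses can contain very different numbers.
3. Lavage three times with 0.8 mL of cold saline and multiply total cells by the granulocyte fraction. Record recovery, although a normal volume cannot exclude trapping.
4. Fix the unlavaged lungs with 10% formalin and stain 4 μm sections with haematoxylin and eosin. Include all lobes, as damage is uneven.
5. Score infiltrates, early granulomas and interstitial thickening on a preset scale, coding slides to keep expectations out.
6. Report an order only where both readouts support it. List a fibre with severe lesions but modest counts as tied or unresolved, because its count is probably too low.
7. Distrust the lavage order if long amosite registers only in tissue. This bias is poorly characterised, so check each run and leave counts unadjusted.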